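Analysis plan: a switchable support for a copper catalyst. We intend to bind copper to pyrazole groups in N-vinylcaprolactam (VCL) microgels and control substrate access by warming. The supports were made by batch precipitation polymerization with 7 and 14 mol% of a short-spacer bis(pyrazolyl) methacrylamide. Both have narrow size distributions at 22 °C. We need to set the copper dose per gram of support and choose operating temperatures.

Measure each support's composition before calculating any dose. This fast-reacting monomer carries hydrophobic groups near the backbone and can shut VCL out of the particles. The higher feed may have produced nearly pure comonomer spheres, so relying on the recipe would undercount the ligands and predict a switch that is missing.

1. Weigh dialyzed, dried, copper-free polymer (m grams), add a known amount of benzyl benzoate, and record proton NMR in deuterated chloroform.
2. Integrate an isolated pyrazole peak above 6 ppm. Divide its integral per proton by the standard's integral per proton, then multiply by the moles of standard to obtain comonomer moles, n.
3. Neglecting crosslinker, calculate VCL moles as v = (m − nM)/139.2, where M is the comonomer's molar mass. Report n/(n + v), and base dosing on n/m.
4. Compare diameters at 20 and 50 °C. Unchanged size with absent poly(VCL) signals disqualifies a support.
5. Remake failed supports with a long-spacer methacrylate, or add the present comonomer about three minutes after initiation. A delay only reduces enrichment, so repeat the NMR.

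Only responsive supports will undergo full ramps to select operating temperatures.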